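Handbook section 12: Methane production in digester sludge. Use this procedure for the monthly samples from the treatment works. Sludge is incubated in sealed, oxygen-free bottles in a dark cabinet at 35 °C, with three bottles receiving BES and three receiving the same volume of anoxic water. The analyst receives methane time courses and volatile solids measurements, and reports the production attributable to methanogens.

BES can stimulate methane formation in illuminated, oxygenated water, which undermines subtraction there. These bottles are dark and anoxic, so the standard calculation applies.

1. Fit total methane against time over each bottle's linear period, because slopes exclude gas present initially.
2. Divide by the mass of volatile solids, so that different loadings are comparable.
3. Confirm that BES largely stopped production, because incomplete inhibition lowers the estimate.
4. Subtract the mean BES rate from the mean control rate. Report this as methanogenic production, with the uncertainty from the replicates.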